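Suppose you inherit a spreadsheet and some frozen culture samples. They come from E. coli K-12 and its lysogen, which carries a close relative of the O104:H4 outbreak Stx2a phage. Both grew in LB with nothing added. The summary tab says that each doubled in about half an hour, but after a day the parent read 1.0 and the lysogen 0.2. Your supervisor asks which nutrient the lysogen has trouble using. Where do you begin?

Plot the entire curve before you think about nutrients. That 0.2 could belong to a culture that stopped early or to one that grew well and burst.

With this phage group, expect the second. The curves overlap, then the lysogen peaks around the start of stationary phase and sinks to roughly 10-30% of the parent's final density. The prophage apparently induces without our help. Express the loss as one minus final over peak.

Next, thaw the exponential starter and the final whole culture for qPCR. In each, subtract the chromosomal Ct from the phage Ct. Take the final difference minus the starter difference, and you have ΔΔCt. The copy ratio has risen by 2^(−ΔΔCt). A big rise with falling OD points to induction. Repeat this in every medium, and argue for a metabolic cost where defects fail to track those rises.

Please don't generalize to all Stx2a phages. The evidence is slim, and uninduced 933W lysogens may release nothing detectable. For a new strain, measure phage release alongside a pilot curve.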